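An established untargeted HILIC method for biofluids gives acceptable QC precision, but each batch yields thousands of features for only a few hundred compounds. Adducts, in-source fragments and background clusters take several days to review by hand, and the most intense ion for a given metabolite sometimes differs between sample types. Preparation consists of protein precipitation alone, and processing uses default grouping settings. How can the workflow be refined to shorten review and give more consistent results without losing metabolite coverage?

I would start by processing compounds instead of features, since your precision is already acceptable and this can be tested on existing data.

First, flag features below three to five times the extraction blank, or with QC RSD above 30%. Run a QC dilution series to identify signals that do not track concentration. Then group ions using MS-DIAL, MZmine or CAMERA, starting with 5 ppm, apexes within two to three seconds and peak shape correlation above 0.8. Include sodium, potassium, ammonium, formate and chloride adducts, dimers, and water and ammonia losses.

Curate those groups once into a library of retention times, associated ions and one fixed quantifier per compound and matrix. Later batches then need review only for new or significant groups. Keep ungrouped features, and check that real metabolites have not been merged as fragments.

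The changing dominant ion probably reflects differing salt content. Dilute extracts two to fivefold where sensitivity allows, use plastic mobile phase bottles, and lower the cone or fragmentor voltage if fragments dominate. Comparisons between matrices need labelled internal standards, as summing adducts only partly compensates.

If salt clusters remain troublesome, trial desalting on split pools, bearing in mind that ion exchange can remove charged metabolites. In plasma, desalting can enlarge the [M+2Na−H]⁺ peaks of polar amino acids eluting after sodium, probably because suppression eases while enough sodium remains to form adducts. Check sodium removal with its formate cluster at m/z 226.95, and compare protonated and adduct areas separately. Judge each change by recovery, precision and retention of 50 to 100 known compounds.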